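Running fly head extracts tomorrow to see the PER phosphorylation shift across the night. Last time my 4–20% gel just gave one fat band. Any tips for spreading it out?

Switch to a 6% Tris-glycine gel, since a 4–20% gradient compresses proteins as large as PER. A 3–8% Tris-acetate gel is a good precast alternative.

1. Run at about 100 V until the 100 kDa marker nears the bottom.
2. Load only three to five heads' worth per lane, since overloading merges the forms.
3. Freeze flies on dry ice and extract cold with fresh phosphatase and protease inhibitors.
4. Put ZT14 beside ZT22 or ZT2 for the clearest contrast.
5. Wet transfer for 90 minutes at 100 V, kept cold, with 10% methanol.

Expect a smear that climbs through the night. To confirm that it's phosphorylation, collapse it with lambda phosphatase in a sample prepared without phosphatase inhibitors.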